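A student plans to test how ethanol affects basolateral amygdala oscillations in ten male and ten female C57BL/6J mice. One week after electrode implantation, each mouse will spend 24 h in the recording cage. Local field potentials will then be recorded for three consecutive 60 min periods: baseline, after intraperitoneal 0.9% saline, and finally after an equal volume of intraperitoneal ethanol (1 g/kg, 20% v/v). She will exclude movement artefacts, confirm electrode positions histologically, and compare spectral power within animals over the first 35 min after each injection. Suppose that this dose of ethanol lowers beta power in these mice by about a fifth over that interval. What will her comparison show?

A local field potential mainly reflects summed synaptic currents around the electrode, and spectral power measures how strongly that signal fluctuates in each frequency band, with beta at roughly 15–30 Hz. Absolute power varies with electrode position and contact, so comparing each mouse with itself removes much of the variation. The saline period supplies a reference that includes handling, the needle and the injected volume. Intraperitoneal ethanol reaches the brain within minutes, and at 1 g/kg it remains at active concentrations throughout a 35 min window.

Ethanol always comes second, so could a changed reaction to being injected distort the comparison? Habituation or sensitization would have to shift average beta power over the whole window by something approaching a fifth to mimic or cancel the effect. The arousal caused by a brief injection is strongest in the first few minutes, which also contain many of the movement artefacts she will exclude. The mice have had a day to settle into the cage and an hour to recover from saline, and one earlier injection should change their reaction only modestly. As a rough illustration, even a 20% difference between the two injection responses lasting five minutes would move the 35 min average by only about 3%. That is too small to alter the conclusion. Giving saline first also keeps residual ethanol out of the control recording.

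Her comparison should therefore show beta power about 20% lower after ethanol than after saline, giving a within-animal ratio near 0.8. Individual mice will scatter around that value, but with twenty paired recordings, less any with misplaced electrodes, a reduction of this size should be detectable with ordinary variability. She can reasonably interpret it as an acute suppression of basolateral amygdala beta power by ethanol.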